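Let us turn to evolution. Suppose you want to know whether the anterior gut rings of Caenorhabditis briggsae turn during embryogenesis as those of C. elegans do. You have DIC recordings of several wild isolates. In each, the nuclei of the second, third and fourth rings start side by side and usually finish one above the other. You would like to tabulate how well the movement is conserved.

Label membranes and locate both boundaries between each ring's cells in transverse view. Compare them with the midlines, marked by the ventral neurons and the hypodermis between the dorsal muscles. Rotation means both boundaries have travelled the same way round, leaving dorsal and ventral cells. Boundaries still at the midlines mean no rotation. Your recordings cannot settle this, since nuclei can stack vertically while their cells stay left and right. Follow the original right cell throughout, because opposite turns end up looking alike. Timing and direction may differ from C. elegans, so establish both by time-lapse.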